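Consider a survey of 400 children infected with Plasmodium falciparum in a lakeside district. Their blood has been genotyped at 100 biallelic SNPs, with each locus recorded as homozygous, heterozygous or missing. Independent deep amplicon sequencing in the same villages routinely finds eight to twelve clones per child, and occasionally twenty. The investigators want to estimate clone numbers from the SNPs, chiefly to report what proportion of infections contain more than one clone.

THE REAL McCOIL's categorical method requires an upper bound, maxCOI. A generous bound causes trouble at low transmission, where it far exceeds any real infection and single-clone samples with many missing or minor-allele calls can receive very high estimates. Here, independent sequencing finds as many as twenty clones. The usual generous bound is therefore realistic, and a tight one would hide complex infections. Proceed with the ordinary analysis.

1. Arrange the data with one row per child and one column per SNP. Code the two homozygous states as 0 and 1, heterozygous calls as 0.5 and missing calls as −1.
2. Confirm that each locus has calls from at least 20 samples, the default requirement. With 400 genotyped infections, this should be easy to meet.
3. Set maxCOI to 20 and choose a starting value within it, such as M0 = 10. Fit clone numbers and allele frequencies together.
4. Discard the burn-in, inspect the traces, and repeat from another starting value and with a somewhat higher cap to check that the single-clone calls are stable.
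5. Tabulate each child's missing, heterozygous and homozygous minor-allele fractions. For an estimate of m clones, compare observed heterozygosity with the average of 1 − p^m − (1 − p)^m over called loci, where p is the allele frequency and clones are assumed unrelated. High estimates accompanied by abundant heterozygous calls are expected in this district.
6. Report each child's posterior median and credible interval. Divide the number of children with estimates above one by the number analysed to obtain the proportion of mixed infections.

Exact counts in heavily mixed samples are less dependable than that proportion, because nearly every informative locus already shows both alleles. Simulations suggest that middling counts tend to be overestimated and the highest underestimated, so a peak in the mid-teens should not be given a biological meaning. Confusing ten clones with fourteen does not change whether an infection is mixed, and the investigators can report their proportion as planned.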